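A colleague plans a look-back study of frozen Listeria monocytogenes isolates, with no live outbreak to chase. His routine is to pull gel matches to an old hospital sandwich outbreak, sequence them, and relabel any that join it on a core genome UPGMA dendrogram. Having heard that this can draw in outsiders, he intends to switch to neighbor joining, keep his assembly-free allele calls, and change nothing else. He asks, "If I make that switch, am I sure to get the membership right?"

No. Neighbor joining can recover a separation that UPGMA misses, but it can also fail on assembly-free calls alone, which are the calls he plans to use. Even with suitable calls, the result needs whole-genome confirmation.

He is right to change the routine. An unlinked L. monocytogenes isolate can sit nearer to outbreak isolates than some of them sit to one another, and core genome UPGMA can place it among them. This is known within sequence type 5, at an unknown frequency, and he should allow for it throughout his collection. A look-back study uses the same comparisons as a live investigation and has the same weakness. Neither an allele cutoff nor a minimum spanning tree is a safe substitute.

He should first widen the panel to include the original cases, unrelated gel matches, an outgroup of the same sequence type, and stored food and kitchen isolates, aiming initially for about fifty of those.

The most important repair comes next. He should assemble the reads, produce assembly-based or summary calls (which combine both calling methods), and run neighbor joining with missing loci ignored pairwise. With the tree rooted on the outgroup, he can see whether each archived isolate falls within the outbreak clade.

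He should then confirm with a whole-genome allele or SNP phylogeny. The SNP route is to map reads to a closed genome from the outbreak, remove regions where any one genome has three or more variants within 1,000 bp, and infer a maximum likelihood tree with bootstraps. He should tabulate the variants separating each candidate from all clade members and examine the reads behind any conflict.

Finally, he needs the old menus, interviews and purchasing records, because an outsider could share an upstream supplier. He should relabel only those isolates that stay inside the whole-genome clade and fit those records.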